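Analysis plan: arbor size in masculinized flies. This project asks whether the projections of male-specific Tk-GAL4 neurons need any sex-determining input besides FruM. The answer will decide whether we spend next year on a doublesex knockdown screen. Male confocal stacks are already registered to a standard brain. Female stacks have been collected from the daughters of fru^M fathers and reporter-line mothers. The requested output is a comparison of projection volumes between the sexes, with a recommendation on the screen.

A quick comparison could credit doublesex with smaller arbors that actually reflect missing cells. The existing females are fru^M/+, which specifies these neurons incompletely, whereas fru^M/fru^4-40 gives the male complement with the same single FruM-producing copy. We will therefore cross the deficiency into the reporter line and make fru^M/fru^4-40 females the primary group, analyzing heterozygotes separately. Labeling will exclude the hypomorphic fru^FLP knock-in, which would alter the genotype under test. Cell counts will be checked before volumes, and we will recommend the screen only if a deficit persists over the deficiency.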